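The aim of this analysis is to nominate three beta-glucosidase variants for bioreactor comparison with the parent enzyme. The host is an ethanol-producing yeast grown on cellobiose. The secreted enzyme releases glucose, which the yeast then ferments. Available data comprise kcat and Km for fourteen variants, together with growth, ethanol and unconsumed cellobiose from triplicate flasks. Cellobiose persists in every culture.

A hasty ranking on kcat alone would overrate variants whose high Km slows them as cellobiose runs down. We will therefore calculate kcat × S/(Km + S) across the expected cellobiose range and advance the three fastest variants that maintain flask growth and titer.

Deliberately including a slow enzyme is warranted when its product is reactive, as an aldehyde is, and could injure cells at bioreactor flux. The intermediate here is glucose, which is harmless at these levels. Selection will favor speed, and the leading variant will be retested against the parent.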